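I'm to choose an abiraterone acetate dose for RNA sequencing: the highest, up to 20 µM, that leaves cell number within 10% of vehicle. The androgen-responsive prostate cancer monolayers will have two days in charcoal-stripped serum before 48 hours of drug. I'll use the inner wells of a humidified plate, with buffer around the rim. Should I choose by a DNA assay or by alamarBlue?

Most people would fret about edge evaporation, but my samples sit inside a ring of buffer.

What concerns me more is that one method assumes a fixed conversion between the thing present and the signal obtained. If treatment changes the conversion, dividing by a control won't cancel it. Raman measurements of liquid crystals have this problem, because the field that turns the molecules also shifts the microscope's focus, so the intensity changes for two reasons at once.

My conversion factor is dye reduced per cell. If it rises, I could reject a suitable dose for apparently increasing cell number, or accept one whose modest cell loss is covered up. A 10% tolerance leaves little room for either.

I'll use DNA. Abiraterone acetate is known to raise alamarBlue fluorescence with dose in these cultures, notably at 10 and 20 µM, while DNA and ATP are flat or slightly reduced. It doesn't reduce the dye by itself, so a clean cell-free blank would falsely reassure me. I'll measure DNA at every dose, subtract blanks, divide by the stripped-serum vehicle, and take the highest dose that stays between 0.9 and 1.1 across independent experiments.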